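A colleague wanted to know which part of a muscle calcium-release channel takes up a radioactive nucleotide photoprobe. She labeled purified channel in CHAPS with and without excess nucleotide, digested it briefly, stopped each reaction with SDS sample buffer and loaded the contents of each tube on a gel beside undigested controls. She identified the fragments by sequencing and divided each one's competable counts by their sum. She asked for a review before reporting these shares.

The usual approach is to compare competable counts within the lane, and here that is right.

Such shares can mislead when a nicked, solubilized complex is first fractionated and only its peak is examined. A labeled domain may then separate and be left in other fractions while the remainder sediments almost normally. Her reactions, however, went from tube to gel in their entirety. Any domain that came loose in CHAPS was loaded with everything else, so there are no other fractions to search and no correction to apply.

She should go ahead with her calculation, subtracting the competed signal from the uncompeted signal for each fragment and dividing by the summed differences. Her undigested lanes provide the routine check on recovery. On the map, she should group precursors with their products, use unlabeled overlaps to narrow the labeled regions, and show ends estimated from mobility as approximate.

The shares can be reported as the distribution of specific label. They also reflect crosslinking efficiency, so they do not measure affinity or the number of sites.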